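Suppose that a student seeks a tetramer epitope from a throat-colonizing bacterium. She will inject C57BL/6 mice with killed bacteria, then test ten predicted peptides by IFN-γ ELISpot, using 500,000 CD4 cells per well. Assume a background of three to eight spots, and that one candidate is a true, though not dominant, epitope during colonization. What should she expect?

The immunogen here is far more complex than the test antigen. In such cases the response is probably distributed over many epitopes, leaving most with few cells. At an illustrative frequency of one in 100,000, her true epitope adds five spots, no more than the spread of the background. She may well score ten negatives and discard a workable tetramer.

The better design expands the cells with peptide and then tests processing with bacteria. She should inject 100 µg of each peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, preferably in separate groups. On day 12, she should recall with peptide and, in other wells, titrated whole killed bacteria. A candidate qualifies for tetramer testing when both responses, corrected for background, exceed those of adjuvant-only mice.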